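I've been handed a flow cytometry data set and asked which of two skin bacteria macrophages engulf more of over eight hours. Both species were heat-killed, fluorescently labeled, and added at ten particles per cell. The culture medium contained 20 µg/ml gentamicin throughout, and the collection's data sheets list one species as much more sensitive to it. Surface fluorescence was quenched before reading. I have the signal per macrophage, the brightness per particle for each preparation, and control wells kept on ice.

Eight hours in gentamicin would worry me if I were counting live intracellular bacteria. Macrophages drink in the drug, which can selectively deplete the sensitive species, so I would want a short kill followed by antibiotic-free medium. But these bacteria were dead before they met the cells, and the readout is fluorescence. Their drug sensitivity cannot influence it.

I'll run the ordinary analysis. I'll subtract the ice-control signal, divide by each preparation's brightness per particle, and compare the species across replicates. The medium can stay as it is.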